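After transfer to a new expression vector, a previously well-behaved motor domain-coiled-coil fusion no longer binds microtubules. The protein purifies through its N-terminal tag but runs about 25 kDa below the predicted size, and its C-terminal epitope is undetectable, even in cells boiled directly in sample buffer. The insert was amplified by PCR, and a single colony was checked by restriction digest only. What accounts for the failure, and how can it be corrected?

The clone most likely carries a PCR-derived nonsense mutation or frameshift. Translation stopping about 230 residues early would preserve the N-terminal tag but remove the epitope, along with sequence needed to form or fold the microtubule-binding region. The epitope's absence from directly boiled cells argues against proteolysis during purification, and a digest would miss such a small mutation.

Sequence the whole plasmid, looking especially around 700 bases before the intended stop. Then pick a correct colony, repair the mutation, or reclone with a high-fidelity polymerase, sequencing three or four candidates. Confirm full size and the epitope before retesting binding.

If the sequence is correct, suspect cleavage within the cells, and try shorter, cooler expression in a protease-deficient host, or return to the original vector.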